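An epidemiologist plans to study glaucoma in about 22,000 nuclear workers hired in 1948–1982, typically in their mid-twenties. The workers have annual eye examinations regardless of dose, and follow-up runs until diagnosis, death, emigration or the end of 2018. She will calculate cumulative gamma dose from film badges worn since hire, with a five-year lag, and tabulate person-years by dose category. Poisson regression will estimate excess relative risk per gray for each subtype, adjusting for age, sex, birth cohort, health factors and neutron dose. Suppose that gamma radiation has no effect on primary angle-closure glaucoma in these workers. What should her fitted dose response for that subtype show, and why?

The fitted dose response should be flat, with an excess relative risk per gray near zero and a confidence interval that will usually include zero.

Could the five-year lag distort this? A wrong lag can weaken a real association by counting the wrong years of exposure, but here no period of exposure has any effect, so there is nothing to hide. Nor would the lag create a trend. Lagged dose rises with age, as does glaucoma, but she adjusts for age, and examinations are independent of dose.

The null expectation holds. Angle-closure cases may be few, so category estimates could scatter widely around a relative risk of one through chance alone.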